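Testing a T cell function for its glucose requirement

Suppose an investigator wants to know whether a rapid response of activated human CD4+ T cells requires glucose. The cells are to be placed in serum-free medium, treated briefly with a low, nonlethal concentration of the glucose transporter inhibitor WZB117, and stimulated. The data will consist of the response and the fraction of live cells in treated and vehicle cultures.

Survival does not show that respiration is intact. Under these conditions, 1 µM WZB117 already depresses oxygen consumption, whereas stopping glycolysis takes 100 µM. A lost response could reflect either pathway.

Because findings differ among laboratories, titrate the drug in your own cells. Against vehicle, measure oxygen consumption before and after supplying glucose, together with glucose-driven acidification. Choose a nonlethal dose that largely prevents that acidification. If it alters oxygen consumption without glucose, or lowers it afterwards, withhold the claim of glucose dependence and test it independently, trying glucose withdrawal and add-back first.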